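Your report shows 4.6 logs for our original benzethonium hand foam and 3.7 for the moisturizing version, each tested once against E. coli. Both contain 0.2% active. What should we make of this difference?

The moisturizing version may be less active, but one test of each can't establish that. The 0.9 log gap means about eight times as many survivors, yet repeat tests of one product can differ by half a log and sometimes by a whole log. I wouldn't reformulate or claim a difference yet.

I'd test both side by side on three separate days, using fresh cultures, duplicate samples and the same contact time. Neutralization should be confirmed for each formula, and it's worth checking whether the 4.6 rests on just a few colonies, which would make it less precise. Decide beforehand what matters commercially: both results clear a 3 log target, whereas a 4 log target makes the repeats decisive.

If the gap persists, the likeliest reason is that less of the benzethonium is free to act. Nonionic emulsifiers and oils can trap it, and anionic ingredients, possibly including preservatives such as benzoate, can bind it, even though the total remains 0.2%. A lower pH or less EDTA could also reduce activity against E. coli.

In that case, compare the pH and full ingredient lists, then add each new ingredient separately to the original foam and retest at matched pH. You can then reduce or replace the one responsible, with glycerin usually a compatible choice of moisturizer.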